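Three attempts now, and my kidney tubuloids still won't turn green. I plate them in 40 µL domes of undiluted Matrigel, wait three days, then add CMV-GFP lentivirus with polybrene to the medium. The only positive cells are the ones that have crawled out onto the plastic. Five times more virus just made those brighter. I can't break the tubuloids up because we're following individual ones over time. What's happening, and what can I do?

The Matrigel is almost certainly keeping the virus from reaching your tubuloids. Lentiviral particles are about 100 nm across and move poorly through undiluted gel, so extra virus mostly hits the exposed cells. Those green cells on the plastic show that the vector and promoter work.

Here is what I would try, in order:

1. If you can restart, transduce before you begin tracking. Mix fragments or single cells with concentrated virus and 4 to 8 µg/mL polybrene, spin at 600 g for an hour at 32°C, incubate for about four hours at 37°C, and embed. Selecting or sorting then gives you a uniformly green line.
2. If they must be transduced after forming, release them intact. Use cold Cell Recovery Solution for 30 to 45 minutes and BSA-coated wide-bore tips, then incubate with virus and 10 µM Y-27632 for four to six hours in a low-attachment plate. Re-embed them, one per well if you need to preserve identities. Expect mosaic labeling.
3. For new cultures that must stay in place, seed near the surface of Matrigel mixed cold 1:1 with packed 0.5 wt% alginate microgels. This blend lets lentivirus in after setting, so you can infect from the medium while tracking. Labeling may be mosaic and tubuloids may respond differently, so pilot growth and labeling beside plain domes. Alternatively, seed onto a thin Matrigel bed with 2 to 5% Matrigel in the medium. This leaves them much more exposed, and you can omit the overlay during infection. Domes of 5 to 10 µL at 50 to 70% Matrigel are a smaller change, but less likely to be enough.
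4. If you must keep the tubuloids you are already following undisturbed, microinject virus into or right beside them. AAV is much smaller and also worth trying, though you would need to test serotypes and the label dilutes with division.

To confirm the cause, give the same dose to an embedded dome, released intact tubuloids and fragments, and read at 72 to 96 hours. If the released ones turn green, the gel was the barrier. If only fragments do, the intact epithelium is also resisting entry, and I would go with the stable line.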